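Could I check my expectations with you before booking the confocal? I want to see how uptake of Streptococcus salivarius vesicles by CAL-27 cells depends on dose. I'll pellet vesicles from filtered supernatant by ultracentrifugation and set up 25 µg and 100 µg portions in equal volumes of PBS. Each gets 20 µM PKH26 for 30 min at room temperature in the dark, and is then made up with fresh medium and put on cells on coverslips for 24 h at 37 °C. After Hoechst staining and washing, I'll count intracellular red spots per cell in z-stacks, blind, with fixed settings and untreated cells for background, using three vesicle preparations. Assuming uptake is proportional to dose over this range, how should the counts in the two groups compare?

A fourfold difference in counts requires that red spots represent vesicles and that vesicles are equally detectable at both doses. However, nothing in this procedure removes unbound PKH26. The dye is very hydrophobic and, in a salt solution such as PBS, rapidly forms vesicle-sized aggregates, competing with insertion into membranes. Adding medium dilutes these particles but leaves them available for endocytosis, and any serum proteins and lipoproteins provide further dye carriers.

The amounts can be compared roughly. A 100 µL labelling reaction at 20 µM contains 2 nmol of dye, or about 10^15 molecules. At a few hundred thousand molecules per 100 nm aggregate, that could make several billion particles. The vesicle portions might contain roughly 10^9 to 10^11 particles, depending on purity. Even if only a tenth of the dye aggregates, that supplies thousands of bright particles per cell on a coverslip bearing 100,000 cells. Aggregates are therefore likely to rival or exceed the detectable vesicle signal, and untreated cells cannot reveal them.

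Both groups also receive the same total dye. If most of it binds vesicles, the higher dose has four times as many vesicles, each about a quarter as bright. If much remains unbound, both groups share a large background, perhaps larger at the lower dose. Over 24 hours, particles also collect in a limited number of endosomes and lysosomes, so extra uptake increasingly brightens existing spots instead of adding new ones.

The counts will probably be high in both groups and much closer than fourfold, possibly equal or even reversed, despite proportional vesicle uptake. Before booking, label one batch, remove free dye and aggregates on a density gradient, and dispense both doses from that stock, since simple repelleting also brings down aggregates. Process a dye-only sample identically, and measure integrated intensity per cell alongside counts, ideally at an earlier time such as 2 to 4 hours.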